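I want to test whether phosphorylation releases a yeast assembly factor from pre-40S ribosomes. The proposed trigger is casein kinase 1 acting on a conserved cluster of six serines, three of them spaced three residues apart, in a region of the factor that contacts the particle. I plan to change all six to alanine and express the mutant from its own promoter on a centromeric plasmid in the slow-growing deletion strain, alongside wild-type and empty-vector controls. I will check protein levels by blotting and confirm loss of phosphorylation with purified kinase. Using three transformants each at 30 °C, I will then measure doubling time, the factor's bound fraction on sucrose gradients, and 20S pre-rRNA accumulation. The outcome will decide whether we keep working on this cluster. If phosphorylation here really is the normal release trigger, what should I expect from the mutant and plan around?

These serines may have two jobs, since they are both the proposed kinase target and part of a region that contacts the pre-40S particle. Phosphorylation would presumably release the factor by weakening that contact. If six alanines also weaken it, the mutant might bind long enough to act and then leave without the kinase. You would confirm that phosphorylation was gone, see ordinary growth, binding and 20S levels, and abandon a correct idea. Retention remains possible, but you cannot count on it.

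The remedy is to remove the likeliest target sites while disturbing less of the surface. Casein kinase 1 favours a serine three residues after a phosphorylated one, which points to your spaced trio. Only experimental work, and little of it, tells us that such a triple can show defects that vanish altogether with six changes, so three may not be the best number for yours.

Construct the triple alanine mutant, the pairs within it and the triple plus one neighbour alongside the full mutant, and put them all through your planned measurements. Retention and stalled processing in any subset would be reason to keep going, however healthy the six-alanine strain looks.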